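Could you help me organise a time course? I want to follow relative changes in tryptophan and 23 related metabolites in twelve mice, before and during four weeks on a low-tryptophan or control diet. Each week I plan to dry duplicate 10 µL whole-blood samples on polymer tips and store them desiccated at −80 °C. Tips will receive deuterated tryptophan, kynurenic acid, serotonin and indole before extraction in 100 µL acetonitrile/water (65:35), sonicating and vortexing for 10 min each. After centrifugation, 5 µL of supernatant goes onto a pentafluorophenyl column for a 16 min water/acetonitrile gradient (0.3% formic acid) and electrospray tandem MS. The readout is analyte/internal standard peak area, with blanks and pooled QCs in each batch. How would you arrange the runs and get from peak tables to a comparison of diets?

Run all five time points from each mouse in one batch, balance diets across batches, and compare changes from baseline with a mixed model. Your 120 tips fit into three batches of four mice, each taking roughly 14 hours with controls. Randomise extraction and injection order, start with blanks and conditioning injections, and inject the pooled QC every eight samples.

Check peak integration, assign each analyte one internal standard, and correct drift against the QCs. Drop analytes close to blank levels or with QC variation above about 25%. Average duplicates, log-transform, and fit diet, week and their interaction, with mouse as a random effect. The interaction tests your question. Report fold changes with confidence intervals, controlling the false discovery rate across 24 analytes.

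Four standards won't correct ion suppression for every compound, but to mimic a diet effect, suppression would have to change differently between groups. Each injection contains extract from only about 0.5 µL of blood, with much the same salts and bulk lipids throughout, so suppression should largely cancel in your fold changes.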